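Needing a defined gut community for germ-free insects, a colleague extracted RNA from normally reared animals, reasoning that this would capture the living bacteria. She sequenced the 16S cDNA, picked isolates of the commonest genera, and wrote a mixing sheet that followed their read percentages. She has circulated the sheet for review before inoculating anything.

Base the proportions on a DNA survey instead. Your sheet dispenses cells, but RNA reads also reflect ribosomes per cell, so they can inflate the leading genus, shrink its partners or put another genus first. Having the right isolates is no safeguard, because strains that support insects at one ratio can, at another, leave fewer survivors than sterile rearing does. Divide each member's mean DNA abundance by the members' total, and combine viable cells accordingly. The evidence is limited and mixed, so confirm survival and weight beside natural-community and germ-free groups.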